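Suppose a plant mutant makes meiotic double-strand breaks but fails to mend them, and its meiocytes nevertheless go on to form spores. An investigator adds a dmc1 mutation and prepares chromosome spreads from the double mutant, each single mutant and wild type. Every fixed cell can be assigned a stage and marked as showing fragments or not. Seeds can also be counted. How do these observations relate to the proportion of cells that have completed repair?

A fragment is counted only if a break exists and the pieces move apart. Let d be the fraction of cells with unrepaired breaks, and v the chance that such a cell displays them at a given stage. Ignoring background, the observed fraction is f = d × v.

A low f can thus reflect either repair or poor visibility. Cohesion probably lowers v by holding pieces against the sister, and some cohesion persists through metaphase II. Only after sisters separate should f approach d.

It follows that anaphase II to early telophase II must decide. Collect around 50 or more of these cells per genotype from several plants. Compute f = fragmented cells / scored cells by plant and stage, and count fragments too, because f saturates at one.

Restored repair predicts a late f near that of dmc1, despite confirmed break formation. It also predicts seed set approaching dmc1, since univalents still segregate randomly.

No standard v can correct early counts. The masking mechanism is inferred, and unresolved links may break later, so measure both divisions yourself.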